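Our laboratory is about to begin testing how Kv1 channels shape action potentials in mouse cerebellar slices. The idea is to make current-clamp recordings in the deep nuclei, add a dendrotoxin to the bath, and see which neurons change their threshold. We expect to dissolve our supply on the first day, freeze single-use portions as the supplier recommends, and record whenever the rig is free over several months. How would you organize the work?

Reserve the rig for a concentrated run, and dissolve the toxin only when you are ready. In these slices, frozen aliquots of dendrotoxins alpha, I and K appear to grow weaker over weeks, even when made as you describe. Spreading one stock over months risks underestimating the channels' role in later recordings, however many neurons you collect.

First, write the dissolution date on the tubes and copy the stock's age into each recording's notes. Aim to be done in about four weeks. The speed and extent of the decline are not established, so use that figure for planning without assuming that older toxin is inactive.

Second, prepare for a small signal. On average, threshold moves negative by roughly 1.5 mV in putative GABAergic neurons and 4 mV in the larger, putative principal neurons. A fraction of that is easily taken for nothing. Block fast synaptic transmission, apply 100 nM for about ten minutes, and average at least 50 spikes before and during application in the same neuron. The toxin can push the interspike voltage up or down, which alters spike shape, so bring it back with steady current before comparing.

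Third, if the work overruns and yields weak or absent responses, check the stock before interpreting them. Alternate slices between stored and freshly dissolved toxin, ideally of one lot, and measure the threshold shift in several principal neurons for each. Keep the concentration, exposure time and perfusion system the same. If the stored toxin consistently does less, it has weakened.

Fourth, when the stock proves weaker or there is none left to check, start by redoing the essential recordings with fresh toxin to see whether an effect emerges.

Read a null normally once the toxin produces a full known response and your precision rules out a meaningful shift. Leave any null from older or undated tubes out of your conclusions until a control or fresh repeat backs it.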